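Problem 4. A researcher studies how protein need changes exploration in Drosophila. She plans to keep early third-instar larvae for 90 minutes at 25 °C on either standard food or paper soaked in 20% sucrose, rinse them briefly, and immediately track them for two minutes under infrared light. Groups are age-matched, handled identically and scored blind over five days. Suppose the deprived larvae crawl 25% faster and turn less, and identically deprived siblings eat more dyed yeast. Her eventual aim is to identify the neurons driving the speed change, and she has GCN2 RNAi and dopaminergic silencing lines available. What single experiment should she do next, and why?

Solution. First establish what the two observations show. Greater yeast intake suggests that the treatment raises protein appetite. It does not establish that this appetite causes the faster crawling, because one treatment can change feeding and locomotion by separate routes.

Next consider the differences between groups. Developmental stage affects speed, but the larvae are age-matched and 90 minutes allows little divergence. Rinsing can arouse larvae throughout a two-minute recording, but both groups receive it, and blind scoring over five days makes observer bias or one unusual session unlikely. The holding conditions are harder to dismiss. Besides lacking protein, 20% sucrose is nearly 0.6 molar, well above the osmotic concentration of haemolymph, and wet paper offers no food to burrow into. Water loss, a heavy sugar load or 90 minutes on an unfamiliar surface could each plausibly produce faster, straighter crawling. Those larvae would still lack protein and could still eat more yeast.

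The available lines cannot resolve this. Dopaminergic silencing could abolish the difference by altering arousal, sugar responses or motor control. GCN2 knockdown is closer to amino acid sensing, but a negative result might reflect weak knockdown, the wrong cells or a behaviour unrelated to protein. She could therefore spend months mapping a circuit for the wrong stimulus.

The next experiment should be a protein add-back. She should hold larvae on the same 20% sucrose paper with or without a digestible protein such as soluble casein, at a food-like level, and track them as before alongside the standard-food reference. Intact protein adds little osmotic load and avoids yeast's many other nutrients and odours. Dye in both solutions should confirm that the larvae ingest them.

If protein returns speed and turning towards fed values, the neuronal search is justified. If both paper groups remain fast despite feeding, the holding conditions become the likelier cause. Protein need may well prove correct, but the uncertainty is large enough that add-back clearly comes first.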